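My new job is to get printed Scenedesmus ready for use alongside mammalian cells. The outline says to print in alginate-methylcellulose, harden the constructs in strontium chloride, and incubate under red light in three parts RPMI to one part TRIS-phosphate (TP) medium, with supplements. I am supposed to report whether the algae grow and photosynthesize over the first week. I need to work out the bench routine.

My instinct would be to pull off the strontium and pipette in the final medium. It already contains some TP, and most of its ingredients seem fine for algae. But that route ends in no growth and no detectable photosynthetic yield within four days, and I would see nothing wrong on printing day.

What prevents it is five minutes in TP alone, immediately after hardening. The reason is still unexplained, so I won't improvise with a plain buffer. I can't hurry it either, as a half-minute wash would leave me roughly a fifth of the usual yield.

With mammalian cells coming later, I'll make the TP with 0.75 g/L sodium nitrate and omit the ammonium chloride. I'll also wait before judging a weak signal, since recovery can take four to seven days.

So the TP goes in the hood before I print. I'll give the constructs ten minutes in 70 mM SrCl₂, drain them, submerge them in TP for five minutes, and only then add the RPMI mixture.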